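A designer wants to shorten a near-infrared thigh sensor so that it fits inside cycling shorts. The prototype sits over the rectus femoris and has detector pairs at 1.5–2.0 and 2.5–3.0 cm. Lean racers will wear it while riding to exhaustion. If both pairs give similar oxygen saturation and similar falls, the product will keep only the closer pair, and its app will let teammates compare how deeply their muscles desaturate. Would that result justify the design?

The plan contains two decisions, and agreement supports only one. It shows that choosing between these spacings makes little difference to saturation, which favours the smaller housing. It does not show that either spacing escapes the fat. In lean athletes tested this way, the pairs agree and yet riders with thicker fat register smaller falls, probably because fat dilutes the muscle's change to a similar degree at both. Keeping the longer pair would therefore be no assurance of a fair comparison between teammates.

The app's comparison needs its own test. Measure adipose thickness beneath the sensor on each prototype rider with skinfold calipers, since the effect appears even where about 5 mm is typical. Standardise the ride, calculate the fall from light pedalling to exhaustion, and plot it against thickness, grouping by sex and fitness where possible. Where falls decrease with thickness, try an adjustment or restrict comparisons to riders of similar thickness, then check whether the trend persists.

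If the pairs agree, build the compact sensor, and require a thickness entry before the app compares one rider with another.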